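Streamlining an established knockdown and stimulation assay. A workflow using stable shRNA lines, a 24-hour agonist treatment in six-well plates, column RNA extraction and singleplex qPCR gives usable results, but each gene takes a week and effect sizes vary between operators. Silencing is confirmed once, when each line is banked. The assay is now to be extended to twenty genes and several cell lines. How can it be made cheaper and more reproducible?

I'd move to 96-well plates, replace columns with direct lysis RT-qPCR, and test the genes in parallel. That cuts reagent use and removes much of the handling that differs between operators. Start with about 10,000 cells per well, adjusted for each line, with triplicate wells and three independent runs. Fill the edge wells with PBS, and put non-targeting controls, a positive control knockdown and vehicle wells on every plate.

Measure knockdown in every experiment, from the same lysate as the readout. Hairpin expression can fade with passage, so some of the apparent operator effect may be differences in silencing. Use two independent hairpins per gene, keep cultures within about five passages of thawing, and set an acceptance threshold beforehand, such as 70% knockdown.

Apply that threshold to vehicle and agonist wells separately, each against its matching non-targeting control. A stimulus such as transfected DNA can sometimes restore a silenced transcript within 24 hours, even when its level in control cells doesn't change. How widely this happens is unclear, so check each gene in each cell line. If knockdown is lost on stimulation, score a null result as inconclusive, check the protein, and retest with an earlier harvest, a knockout or an inhibitor.

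Run one dose and time course per cell line, then choose a dose giving roughly 50 to 80% of the maximal response. If six hours gives a good signal, seeding to result can take two days. Seed by count, use single-use agonist aliquots and one serum lot, and dispense with a multichannel pipette.

For qPCR, use 5 to 10 µL reactions in 384-well plates, with two validated reference genes. Multiplexed probes pay off for the readouts and references measured in every sample, while SYBR is cheaper for the twenty knockdown checks. Commercial lysis kits can eat up the savings, so compare a homemade detergent buffer, including DNase and no-RT controls. Keep lysate to about 10% of the reaction to limit inhibition.

Before scaling up, have two operators run one strong and one weak knockdown through both workflows. If direct lysis loses scarce transcripts, use plate-based magnetic bead extraction.

Where the stable lines don't yet exist, arrayed siRNA at 10 to 20 nM is faster for cells that transfect well, leaving shRNA for difficult lines and confirming hits. If you need dozens of readouts per sample, price up multiplexed 3′ RNA-seq instead.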